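A DNA nanotechnologist would expect a tightly binding mimic, peptide nucleic acid, to swap partners at least as quickly as DNA. Displacing DNA from it is actually about ten times slower or worse, probably in part because those tight pairs must break.

A colloid chemist scaling from long polymer chains to short ones similarly underestimates the dose that clumps coated beads, possibly because small coils enter the coating. Both calculations silently keep the properties of the material they were built for.

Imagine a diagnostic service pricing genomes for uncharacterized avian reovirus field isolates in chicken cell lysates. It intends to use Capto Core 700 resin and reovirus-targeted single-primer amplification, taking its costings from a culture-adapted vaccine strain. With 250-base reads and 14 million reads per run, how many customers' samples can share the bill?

Here the familiar material is the vaccine, whose possibly higher titer can mask abundant host RNA. Its figures suggest well over 200 samples per run, a price that would commit the service to repeating work at a loss.

Field isolates typically manage 1–5% viral reads with that preparation. At 2%, each needs about 1.4 million reads for 200× depth, so only ten fit. Build host rRNA depletion into the price: RNase H digestion with probes against chicken 18S, 28S and mitochondrial RNAs, before reverse transcription. This usually delivers over 50%. For uncharacterized isolates, budget a cautious 10%, or 280,000 reads each, and pool somewhat fewer than 50.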